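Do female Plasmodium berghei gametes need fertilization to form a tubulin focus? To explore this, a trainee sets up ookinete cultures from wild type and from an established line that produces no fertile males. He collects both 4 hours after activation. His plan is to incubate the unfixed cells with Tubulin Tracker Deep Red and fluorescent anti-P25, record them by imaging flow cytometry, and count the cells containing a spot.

1. Stain the cells directly, as he planned. Which conditions should be used?

Use the tracker at 1:2000 with anti-P25 for 45 minutes at room temperature, in PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Select round P25-positive cells without reference to tubulin, then count foci.

2. When would direct staining mislead him, and does that apply here?

It would mislead him with intact ookinetes at 24 hours, which can look empty of microtubules because little dye gets in. Those call for brief permeabilization with lysophosphatidylcholine. His females and zygotes are only 4 hours old and still accessible, so he has no reason to add it.

3. What should he confirm before interpreting the counts?

He should see distinct spots in his own wild-type sample, because the supporting evidence is slim and not every laboratory gets the same result. He should also remember that this sample mixes zygotes with unfertilized females. Foci in the male-sterile line would then indicate that fertilization is unnecessary for their formation.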